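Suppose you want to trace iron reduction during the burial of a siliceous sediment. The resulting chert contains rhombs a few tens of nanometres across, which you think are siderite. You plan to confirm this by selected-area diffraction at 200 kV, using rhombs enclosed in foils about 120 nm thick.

**Why not index the first pattern?**

Quartz reflections and double-diffraction spots could be wrongly credited to the rhomb.

**What can you do instead?**

Save any quartz data, then illuminate the area until its spots fade. In at least one chert, quartz reportedly stops interfering at this voltage while siderite continues diffracting.

**How do you decide whether to trust the later pattern?**

Follow an expendable rhomb at fixed tilt and flux. If its own reflections outlast the quartz, with no shifted or new spacings, expose the others similarly and index their later patterns.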